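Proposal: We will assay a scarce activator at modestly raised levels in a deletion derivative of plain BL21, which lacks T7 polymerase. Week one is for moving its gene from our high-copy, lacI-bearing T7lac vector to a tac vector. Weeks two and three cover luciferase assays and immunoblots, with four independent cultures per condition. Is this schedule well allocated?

Review: Replication is the customary objection, but four independent cultures is reasonable.

Week one assumes that a part tailored to one partner ignores all others. Specificity is seldom absolute, and quantity exposes the exceptions. A plant receptor reengineered for another chemical still responds to high doses of its original hormone, probably through residual affinity. Here many gene copies meet host polymerase, so you may be underestimating the current vector and budgeting a week you don't need.

In K-12 without T7 polymerase, high-copy T7lac plasmids can deliver IPTG-tunable protein above native levels, probably by host transcription. For BL21 that remains a suspicion, so schedule a pilot first. Induce the existing plasmid with 0, 3, 5, 10 and 15 µM IPTG, harvest at OD600 0.6, and blot beside the parent. If a dose gives the level you want, start the replicates there. Reserve cloning for absent or unresponsive protein.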